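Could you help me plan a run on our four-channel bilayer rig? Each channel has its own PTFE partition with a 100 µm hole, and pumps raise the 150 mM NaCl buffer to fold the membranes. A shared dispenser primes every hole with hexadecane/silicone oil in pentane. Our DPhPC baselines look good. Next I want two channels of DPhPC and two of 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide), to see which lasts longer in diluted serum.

Change the priming oil first. DPhPC seals with or without silicone oil, but this hybrid is reported to leak when it is present. Your shared dispenser could therefore handicap the polymer channels before any serum arrives.

1. Fit fresh partitions, clean the chambers, and replace dispenser parts that carried silicone oil.
2. Prime all four holes with 4% v/v hexadecane in pentane, and wait about two minutes.
3. Add buffer, spread the lipid or blend at 5 mg/mL in pentane, and fold. Allow five to ten minutes for settling.
4. Confirm by capacitance that each membrane has thinned. Calculate G = [I(V) − I(0)]/V from steady currents, aiming below about 0.1 nS.
5. Add serum only to channels that pass, and start timing.

If a hybrid leaks, check for leftover silicone before cycling the pumps, since refolding leaves the same oil in place.

The evidence is qualitative and covers one short copolymer. To check it on your rig, run both compositions with both oils on separate partitions, using several independent membranes per pairing.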